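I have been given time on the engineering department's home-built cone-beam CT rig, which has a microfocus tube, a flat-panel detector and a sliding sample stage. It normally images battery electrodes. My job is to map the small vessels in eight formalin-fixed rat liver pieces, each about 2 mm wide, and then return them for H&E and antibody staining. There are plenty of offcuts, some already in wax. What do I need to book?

A quick scan in wax could make these livers look uniform when they are full of channels. Protein exceeds wax in density by only about 0.45 g/cm³, and this tube, like those in commercial cabinets, offers limited flux and coherence.

Unstained paraffin can still show cells, but laboratories get mixed results and liver can be awkward. I'll therefore book a long pilot on a narrow core, correct drift, apply phase retrieval and compare it with stained sections of that core. Voxel size is effective pixel size × R1/(R1 + R2), with R1 from source to sample and R2 from sample to detector. I'll slide the stage until several voxels span a sinusoid.

If I can't follow sinusoids, freeze-drying roughly triples the density step by filling them with air. I'll acidify fixed, unstained pieces with acetic acid, wash in PBS then ultrapure water, dehydrate in ethanol, snap-freeze, lyophilise and scan dry. Rehydrating and embedding afterwards allows H&E and immunostaining.

Architecture should largely survive, though volume may drop to about 30%. The evidence is thin, so I'll check shrinkage and our antibodies on offcuts.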